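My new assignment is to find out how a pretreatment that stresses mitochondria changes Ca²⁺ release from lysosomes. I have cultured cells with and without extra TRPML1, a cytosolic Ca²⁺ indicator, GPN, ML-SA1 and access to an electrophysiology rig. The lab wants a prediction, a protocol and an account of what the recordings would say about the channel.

I should separate the amount stored from the speed of release. GPN bypasses TRPML1 and roughly reports the amount. The ML-SA1 peak depends on release beating clearance, and release scales with channel number × open probability × driving force. Sustained oxidation can drain some Ca²⁺ while raising open probability enough to compensate and more. Twice the opening at three-quarters of the driving force would mean 50% faster release. So I predict a smaller GPN response and a larger agonist response, including in the overexpressing cells.

1. I will choose a subsaturating ML-SA1 dose, then give each probe to separate sister coverslips in Ca²⁺-free solution containing 1 mM EGTA.
2. I will subtract baselines and express each treated peak as a fraction of its vehicle peak.
3. I will interpret the pair. Low GPN with high ML-SA1 suggests sensitized, continuously leaking channels. Two low values suggest depletion, with sensitization still possible. Low ML-SA1 alone suggests blocked or fewer channels.
4. I will patch whole endolysosomes, letting the pipette set luminal composition. I expect more basal current with overexpression and more agonist-evoked current at native levels.
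5. I will test ROS involvement using 5 mM N-acetylcysteine and, separately, zebrafish TRPML1.1, which responds to agonists but not oxidants. Either should remove most of the basal increase. These controls are established for currents, so I must verify them for imaging. Blocking oxidant-activated channels may take 50 µM ML-SI3.
6. I will check acute drug application and lysosomal pH before invoking protonophore effects. LysoTracker can miss modest shifts.

My report must say that depletion is inferred and that GPN may also release ER Ca²⁺. Saturating agonist or almost empty stores could abolish the enhancement. I would not extend this prediction to constitutively open TRPML1, or to TRPML2, TRPML3 or TPC2.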